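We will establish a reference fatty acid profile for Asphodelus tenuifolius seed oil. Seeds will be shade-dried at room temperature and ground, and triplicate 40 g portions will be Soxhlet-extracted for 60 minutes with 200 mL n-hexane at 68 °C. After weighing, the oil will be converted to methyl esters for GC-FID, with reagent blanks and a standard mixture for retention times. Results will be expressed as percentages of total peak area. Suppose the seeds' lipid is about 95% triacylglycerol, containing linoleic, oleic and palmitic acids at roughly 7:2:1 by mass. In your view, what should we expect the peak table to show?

The detail that stands out for a reference profile is the use of a single nonpolar solvent. Hexane dissolves triacylglycerols readily but recovers phospholipids and glycolipids less well, so it is fair to ask whether the proportions will partly reflect the solvent.

For that to matter, the poorly extracted lipids would have to be both a substantial share of the total and quite different in fatty acid composition. Here they are at most about 5%. As a rough illustration, if that fraction contained 30% palmitic acid against 10% in the triacylglycerols, missing all of it would lower the palmitic figure from 11% to 10%. Nor will hot, repeatedly refreshed hexane appreciably sort the triacylglycerols, since those built from these three acids all dissolve freely. Any oil left in the meal after 60 minutes will lower the weighed yield while having much the same composition as the oil collected. Solvent selectivity therefore does not change the expected profile.

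The table should show three dominant peaks: methyl linoleate (C18:2) at about 70% of total area, methyl oleate (C18:1) at about 20% and methyl palmitate (C16:0) at about 10%. On a typical polar column they will elute in the order palmitate, oleate, linoleate, matching the standard mixture. Area percentages will closely follow mass percentages, because the flame ionisation detector responds very similarly per unit mass to C16 and C18 methyl esters, and methylation adds nearly the same proportion of mass to each acid.

Any other fatty acids should appear as minor peaks, the blanks should be essentially empty at the relevant retention times, and the triplicates should agree to within roughly one or two percentage points. The method suits its purpose and should report a linoleic-rich oil at close to 7:2:1.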